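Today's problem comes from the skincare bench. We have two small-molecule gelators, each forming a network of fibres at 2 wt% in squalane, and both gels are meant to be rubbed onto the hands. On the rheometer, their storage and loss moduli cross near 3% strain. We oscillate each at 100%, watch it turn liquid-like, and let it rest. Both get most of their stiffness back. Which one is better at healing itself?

We cannot tell yet. When G″ exceeds G′, the gel is flowing, but much of its network may survive and reconnect. Rubbing imposes far greater strains, and a gel that heals almost fully after 100% can barely recover from several hundred percent.

So we extend the step-strain test. Sweep both gels at 1 Hz and choose a probe strain that is linear for both, say 0.05%. On fresh material, record a stable baseline, G′₀. Apply 100% for 3 minutes, probe for 30 minutes, and climb in 100% increments to 700%. Recovery is 100 × recovered G′ / G′₀. Always divide by that original baseline, or you will hide accumulating damage.

Because this staircase carries shear history, also cycle fresh samples three times at 100%, at 700%, and wherever recovery halved. Break for 10 minutes and rest for 50. Confirm poor recovery with roughened plates, since slip can imitate it.

Report mild and severe recovery, and for a hand gel, favour the severe result. The evidence behind 700% is thin, so let your own staircase show where healing fails.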